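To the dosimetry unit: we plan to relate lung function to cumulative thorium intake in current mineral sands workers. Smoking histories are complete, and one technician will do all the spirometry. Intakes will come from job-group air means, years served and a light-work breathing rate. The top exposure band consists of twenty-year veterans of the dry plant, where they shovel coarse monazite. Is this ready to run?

Smoking is what most reviewers would raise, but your complete histories let you adjust for it.

We would hold the plan over its exposure axis. Each person is given a value built from a group's environment and a standard conversion. Whenever that is done, real differences between people disappear, and any bias in the conversion passes straight into the fitted slope.

For your veterans, the bias is likely to be downward. Thorium measured in such workers can imply three to four times the intake on their air records, and colleagues with similar records can differ tenfold. Poor capture of coarse dust, loose grouping and heavy breathing are probably involved. You could attribute an effect to too little thorium, or blur it by putting people in the wrong bands. The ratio rests on limited, model-dependent evidence, so don't simply rescale.

Please add a check of the top band against urine or lung measurements. We'll first confirm that their predicted signals are measurable. Then collect several 24-hour urines each for ICP-MS, since one is uncertain by a factor of about 1.6, and include unexposed controls. Book lung counts too where possible, because they depend much less on the assumed dissolution rate. We'll derive intakes with ICRP Type S models and compare them with air estimates for the same years. Meanwhile, verify the samplers' efficiency at your particle size, examine the spread within each job, and use 1.7 m³/h for shovelling.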